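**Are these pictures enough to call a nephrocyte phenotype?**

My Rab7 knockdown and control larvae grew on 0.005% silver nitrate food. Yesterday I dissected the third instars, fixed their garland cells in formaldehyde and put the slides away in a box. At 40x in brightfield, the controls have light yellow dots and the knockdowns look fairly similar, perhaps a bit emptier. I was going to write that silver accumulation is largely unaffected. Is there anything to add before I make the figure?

**Best answer:** Writing "unaffected" now could bury a real defect, because yellow inclusions show up so poorly that full and empty cells look alike. Give them a UV development step. Focus using brightfield, then illuminate through the DAPI cube with a warmed-up mercury lamp for a timed 10 seconds or so. The dots turn brown for good. Confirm on a spare control that longer exposure adds nothing. Dose every cluster of both genotypes identically, even the empty-looking ones, and retake the brightfield pictures at fixed camera settings before you judge.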